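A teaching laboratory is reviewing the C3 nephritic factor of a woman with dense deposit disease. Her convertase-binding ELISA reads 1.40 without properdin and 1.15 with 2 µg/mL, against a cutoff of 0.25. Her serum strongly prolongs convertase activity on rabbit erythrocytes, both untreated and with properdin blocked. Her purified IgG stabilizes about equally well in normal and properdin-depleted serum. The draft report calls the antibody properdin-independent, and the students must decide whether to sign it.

**1. When would two positive ELISA readings give the wrong subtype, and does that apply here?**

They mislead when an antibody stabilizes the convertase only in the absence of properdin. Such a properdin-inhibited antibody often keeps enough binding to remain positive at 2 µg/mL, which is less properdin than circulates in blood. It then looks independent on the plate, although it is negative in a whole-serum functional assay. This woman's antibody is strongly active in untreated serum, where properdin is present, so that explanation is excluded.

**2. How should the students reach the subtype from the existing records?**

They should make the ordinary sign-off checks. First, they take the time points at which control lysis has returned to background, usually about 30 and 40 minutes with properdin and 50 and 60 minutes without it. Next, they divide her mean lysis by that of the matching normal pool from the same run. They then compare each ratio with its own cutoff, the healthy donors' mean ratio plus three standard deviations. Finally, they check that the purified IgG agrees, which shows that the activity belongs to an antibody. A dependent antibody would fail without properdin, and an inhibited one would fail with it. Hers works in both conditions, so the draft is right.

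**3. Does the fall from 1.40 to 1.15 call for another experiment or a qualified report?**

It does not. The loss is 1 − 1.15/1.40, or about 18%, and properdin modestly reduces the binding of independent antibodies too. Those two readings could not establish a subtype alone, but here the assignment rests on function, and they do not conflict with it. The students should list the binding values and functional ratios and sign the report as "properdin-independent C3 nephritic factor."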